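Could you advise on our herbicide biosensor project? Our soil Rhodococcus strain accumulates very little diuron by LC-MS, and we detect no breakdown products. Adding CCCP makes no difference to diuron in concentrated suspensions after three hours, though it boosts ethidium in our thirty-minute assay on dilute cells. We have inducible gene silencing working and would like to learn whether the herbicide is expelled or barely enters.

Both remain possible, including export driven by protons. Your ethidium response does not establish that CCCP would reveal diuron efflux. Repeat with matched density and timing, but treat another null as inconclusive. This caution rests on limited mycobacterial evidence, so test your strain directly.

1. Silence candidates from several transporter families for about 18–24 hours, with a non-targeting control.

2. Treat half of each culture with paraformaldehyde for one hour, at 4% for LC-MS or 2% for ethidium. Verify that fixation abolishes the dye's CCCP response but preserves the effect of a known wall defect.

3. Start with 20 µM diuron for four hours and wash twice in the cold. Divide pellet signal by the product of initial medium signal and optical density, correcting both signals with an internal standard.

4. Calculate silenced over unsilenced accumulation separately for live and fixed cells in replicate cultures. A live-only increase favors efflux, provided uptake does not require metabolism. An increase in both points to permeability.

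5. Complement with guide-resistant active and inactive transporters at comparable expression. Reversal by the active form alone strengthens the case for export.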